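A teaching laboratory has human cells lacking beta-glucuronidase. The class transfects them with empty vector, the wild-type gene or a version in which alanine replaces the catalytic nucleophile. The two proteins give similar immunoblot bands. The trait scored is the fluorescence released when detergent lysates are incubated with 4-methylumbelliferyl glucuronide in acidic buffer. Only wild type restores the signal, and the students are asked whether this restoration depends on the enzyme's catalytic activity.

Work forward from the source of the signal. Fluorescence rises when the substrate is hydrolyzed. With substrate in excess and early time points, the measured rate equals the background rate plus the amount of enzyme multiplied by its specific activity.

For a trait such as migration, the expression would need a further term for what the protein does by binding partners. An active-site substitution could reduce both contributions at once, and a failed rescue would not show which mattered. One would then need variants inactivated through different mechanisms and domains.

Here the trait is the reaction itself, measured in a lysate. Partner binding cannot release the dye without hydrolysis, so the extra term is absent. Even if the substitution also changed the protein's shape, it would lower this signal by lowering catalysis.

Proceed with the usual comparison. Stop the reactions with alkaline buffer, convert fluorescence to product using a standard curve, and calculate initial rates per amount of lysate protein. Subtract the empty-vector rate and compare wild type with mutant. The students can conclude that the restored signal depends on catalysis.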